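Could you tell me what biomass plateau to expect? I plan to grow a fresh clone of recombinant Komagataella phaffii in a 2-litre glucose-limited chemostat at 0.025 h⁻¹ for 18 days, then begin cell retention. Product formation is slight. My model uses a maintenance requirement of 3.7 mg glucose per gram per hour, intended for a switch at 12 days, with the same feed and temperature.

Most people would worry about mutants, but six extra days at that rate add only about five generations, too few for a plausible takeover.

What catches my eye is that you are borrowing a number across different waiting periods. Cells can change physiologically while apparently just ticking over, and carry that into the next challenge. Rat insulin-producing cells, for instance, stay alive through a week without serum yet can lose their ability to divide in response to steroids, for unknown reasons.

Your wait is the chemostat, and your model will probably overshoot. Thin evidence in this yeast suggests nearly twice the maintenance after 18 days, with lower viability. Neglecting death and product, the plateau is perfusion rate times feed glucose concentration divided by maintenance, so provisionally expect about half your prediction.

Chemostat age can affect adaptation to near-zero growth despite steady state, though nobody knows how. Inoculate six days later, confirm steady state, and switch at about seven volume changes. Keep that duration for every run, and measure viability when fitting your own maintenance value.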